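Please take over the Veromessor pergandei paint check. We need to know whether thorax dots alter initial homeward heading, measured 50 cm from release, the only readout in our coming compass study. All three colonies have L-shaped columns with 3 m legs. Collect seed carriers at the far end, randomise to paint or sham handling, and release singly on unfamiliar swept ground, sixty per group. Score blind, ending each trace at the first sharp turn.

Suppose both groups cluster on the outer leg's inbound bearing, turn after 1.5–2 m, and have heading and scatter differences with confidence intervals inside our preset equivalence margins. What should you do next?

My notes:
The odd-looking part is that the ants don't aim at the nest. With two equal legs at a right angle, the direct line home lies 45 degrees off the outer leg's inbound bearing. Does that mean I've measured the wrong behaviour? These are column foragers, and a seed carrier at the far end would normally begin by heading back along that leg. Holding that bearing on unfamiliar swept ground, with no trail underfoot, is the sort of directional memory our compass study needs. Both groups do it, so paint isn't the explanation.

Then there are the turns at 1.5 to 2 m, short of the full 3 m leg. They could mark the start of searching when the expected trail fails to appear, or an early attempt at the second leg. Traces that stop at the turn can't tell me which. But our reading is taken at 50 cm, at least a metre earlier, so neither explanation changes it, and the stopping rule hasn't cut off any headings. Longer traces would answer somebody else's question.

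Could the agreement be empty? If handling had disoriented everyone, two diffuse groups might look alike. Instead both cluster on a sensible bearing, and the intervals for heading and scatter fall inside margins chosen beforehand, with sixty ants per group. Sham handling matches the capture and restraint, leaving the dot and its solvent as the difference, which is exactly what we want tested. Single releases prevent following, and any scent left by earlier ants is a poor explanation for three colonies each matching its own column.

I'm confident this check has done its job. I'll write up the two differences with their intervals, describe the direction as the outer leg's inbound bearing, and record that thorax dots have no effect large enough to matter on heading at 50 cm. Then I'll tell the team to start the compass study with the same marking procedure.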